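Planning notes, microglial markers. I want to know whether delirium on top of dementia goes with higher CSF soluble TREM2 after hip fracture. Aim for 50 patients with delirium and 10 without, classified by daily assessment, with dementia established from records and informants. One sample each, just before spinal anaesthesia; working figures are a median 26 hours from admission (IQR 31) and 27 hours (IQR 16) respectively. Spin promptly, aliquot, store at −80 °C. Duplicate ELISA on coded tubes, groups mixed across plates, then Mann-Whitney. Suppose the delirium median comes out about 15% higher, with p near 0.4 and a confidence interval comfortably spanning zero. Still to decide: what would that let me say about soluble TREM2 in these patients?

I could say that I found no clear evidence of higher soluble TREM2 with delirium in these patients with dementia, and that the estimate is too imprecise to exclude a substantial increase. I could claim neither a rise nor equivalence.

Working backwards from a 15% difference and p near 0.4 gives a rough 95% interval from 15–20% lower to 60% higher. That includes both no effect and one that would be biologically interesting. The width comes mainly from having only 10 patients without delirium, set against the large variation between individuals.

Could the variable wait for surgery be hiding a difference, if the marker changes after fracture? For a systematic bias, one group would need to be sampled appreciably earlier or later, and the medians are 26 and 27 hours. The waits are more spread out in the delirium group, but that mostly adds scatter. Suppose, for illustration, that the marker changed by 10% a day. The one-hour gap would contribute under 0.5%, and even a half-day gap in mean waits caused by a long tail would contribute about 5%. Waits varying by about a day would add roughly 10% scatter to the 50% or so implied by the interval. Since variances add, that widens the total by only a few percent of its size. Timing would not change the conclusion, so I will keep the sampling plan and report the waits by group.

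Draft wording: "Among hip fracture patients with dementia, median preoperative CSF soluble TREM2 was about 15% higher in those with delirium (n = 50) than in those without (n = 10), but the difference was not statistically significant (p ≈ 0.4), and the confidence interval included both no difference and a sizeable increase." I will give the Hodges-Lehmann shift and its interval alongside, and plot every patient's value.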